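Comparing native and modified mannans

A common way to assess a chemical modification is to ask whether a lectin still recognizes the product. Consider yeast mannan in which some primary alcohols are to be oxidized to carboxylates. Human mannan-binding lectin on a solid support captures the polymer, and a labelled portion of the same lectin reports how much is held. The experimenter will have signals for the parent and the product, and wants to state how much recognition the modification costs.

That cost varies with the buffer, which a single comparison cannot show. The carboxylated polymer gives the weaker signal. Moving from 5 mM calcium chloride to 30 or 100 mM strengthens it, though not to the native level, which does not move. Evidence is limited, and the direction is more dependable than the magnitude.

Test both polymers in the working buffer and at all three levels, using Tris-buffered saline with 0.1% Tween-20. Give each level its own blanks and maintain it from capture through detection, washes included. Dilute from 100 to 0.78 ng/mL, or further, until the signals are off their ceiling. If the gap changes, add 75 mM extra sodium chloride to the 5 mM buffer. Matching the recovery at 30 mM suggests a general salt effect.

The mechanism remains unsettled, and high calcium should not be assumed to reveal true binding. Keep the working buffer if the gap is constant. Otherwise, report the series as buffer-dependent and conclude from the level your application involves, measuring at physiological calcium for physiological questions.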